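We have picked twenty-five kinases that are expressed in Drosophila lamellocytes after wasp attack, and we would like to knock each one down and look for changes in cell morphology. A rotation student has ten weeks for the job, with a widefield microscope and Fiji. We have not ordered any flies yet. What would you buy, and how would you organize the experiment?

Buy Tep4-Gal4 (Bloomington 76750), at least two hairpins per kinase, and RNAi lines against luciferase and Cdc42. Although Tep4-Gal4 is usually used for progenitors, it can clear protein from lamellocytes while leaving neighboring plasmatocytes stained. The more obvious atilla-Gal4 comes on later and more weakly, which risks missed hits.

Have the student begin with the controls at 25°C. Cdc42 knockdown should turn lamellocytes into stars, as should frl or Rac2. Do not substitute WAVE or Arp2/3, whose loss does not deform this cell type.

For each cross, collect infested third-instar larvae before they become prepupae. Give the bled cells an hour on coverslips coated with 0.5 mg/ml concanavalin A, then fix and apply phalloidin and anti-Atilla. In Fiji, measure area and circularity (4π × area / perimeter²), and tally dorsal ruffles separately.

Knockdown efficiency for your kinases is unverified, so treat negatives as provisional until staining confirms protein loss. Some kinases may be needed in progenitors, so follow up any shortage of lamellocytes with a driver that starts later.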